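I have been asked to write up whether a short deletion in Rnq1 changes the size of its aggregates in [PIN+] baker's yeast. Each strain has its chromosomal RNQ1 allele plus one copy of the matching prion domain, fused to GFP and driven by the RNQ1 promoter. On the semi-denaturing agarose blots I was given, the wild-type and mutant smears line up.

Both strains make a tagged prion-domain fragment alongside the real protein. With Sup35, such a fragment can erase a mutation's size shift despite single copy, native promoter and matching mutation. That evidence covers one deletion, so I need to test Rnq1 itself. I will first run fragment-free wild type and mutant at matched protein levels, probing with Rnq1 antibody. If we need a tag, I will use full-length protein and confirm that it preserves the untagged result. For now, I can only write "no detectable difference with the fragment present."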